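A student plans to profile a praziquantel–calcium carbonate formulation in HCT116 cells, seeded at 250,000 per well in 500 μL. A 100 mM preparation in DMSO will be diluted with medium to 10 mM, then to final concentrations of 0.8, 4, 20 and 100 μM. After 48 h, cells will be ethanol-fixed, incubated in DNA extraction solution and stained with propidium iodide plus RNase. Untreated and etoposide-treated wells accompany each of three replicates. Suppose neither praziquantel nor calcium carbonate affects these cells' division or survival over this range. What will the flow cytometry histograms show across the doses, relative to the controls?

My first thought is the DMSO, since it could stress cells over 48 hours and the untreated wells contain none. The 10 mM intermediate is 10% DMSO, but the cells never see that. The top dose is a thousandfold dilution of the stock, giving 0.1%, and the others contain 0.02%, 0.004% and 0.0008%. I would expect noticeable cycle changes or death at roughly 1% and above, so there is about a tenfold margin. A matched vehicle well would be tidy, but is unlikely to differ from untreated.

Next I wonder about solids. Calcium carbonate will not dissolve in DMSO, and praziquantel may precipitate in the intermediate, so both preparations need mixing before pipetting. Could leftover particles mimic sub-G1 cells? They would have to survive the washes, pass the scatter gate and fluoresce appreciably with propidium iodide. Having no DNA, they should mostly fall below the fluorescence threshold, and uneven dosing of an inactive material cannot create a response.

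Then there is crowding. A 500 μL volume suggests a 24-well plate, and with doubling roughly every 20 hours, 250,000 cells could become about a million. They will probably be near confluence, with somewhat more G1 and less S phase than a sparse culture. That could blunt a real antiproliferative effect, but here it affects the untreated and formulation wells equally.

So I expect the histograms at 0.8, 4, 20 and 100 μM to be essentially superimposable on the untreated control: a dominant G1 peak, a modest S-phase region, a smaller G2/M peak at twice the G1 fluorescence and a sub-G1 fraction of roughly a few percent, with no dose trend. Only etoposide should stand apart, most likely with G2/M accumulation and, depending on its dose, more sub-G1 cells.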